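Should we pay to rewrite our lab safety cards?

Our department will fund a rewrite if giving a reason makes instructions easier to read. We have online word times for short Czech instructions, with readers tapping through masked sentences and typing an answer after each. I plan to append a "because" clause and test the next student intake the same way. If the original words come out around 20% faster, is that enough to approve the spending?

No, because you could see that much without the reasons helping at all. In online Czech keypress reading with typed answers, people given lengthened sentences spend about 25% less time on the original words. How much comes from length, rather than cohort or setup, remains open.

Run a pilot that randomly assigns one intake to short instructions or versions extended with neutral wording. Unless its confidence interval rules out a gap big enough to sway your decision, first try comparing "because" clauses against equally long neutral clauses, collected side by side. Hold the money until you have a concurrent comparison.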